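A cartridge of DNA-coated beads is designed to pick lead out of a mixture of metals. In dilute buffer, however, the backbone and support hold several metals whatever the DNA sequence. Only a control cartridge with unrelated DNA shows how much lead capture reflects recognition.

An absorbent pressed against a salmon is designed simply to collect mucus. Yet gauze lowers the measured antibody IgM, and medical wipes lower the immune protein C5, probably by binding them. Each pairing of protein and material needs testing.

In each case the solid takes an unintended share of the analyte.

**Worked case**

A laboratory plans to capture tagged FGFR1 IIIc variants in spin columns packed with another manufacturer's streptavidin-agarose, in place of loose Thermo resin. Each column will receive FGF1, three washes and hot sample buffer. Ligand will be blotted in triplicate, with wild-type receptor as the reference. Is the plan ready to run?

It assumes that the packing is passive, although extensive surfaces can hold molecules through many feeble contacts. The column corresponds to the cartridge, but has no blank. As in mucus, retention may depend on the protein, though here it would inflate the result and make weak variants resemble wild type.

FGF1 can bind strongly to Thermo streptavidin-agarose, which is grounds to suspect this packing too. Revise the plan to start with FGF2, which gives receptor-dependent recovery on the Thermo resin despite its greater positive charge. Apply 5 µg per sample, then wash with lysis buffer containing 0.3% Nonidet P-40, followed by PBS. Run a receptor-free column with FGF2 first, and proceed if it retains far less than a wild-type column.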